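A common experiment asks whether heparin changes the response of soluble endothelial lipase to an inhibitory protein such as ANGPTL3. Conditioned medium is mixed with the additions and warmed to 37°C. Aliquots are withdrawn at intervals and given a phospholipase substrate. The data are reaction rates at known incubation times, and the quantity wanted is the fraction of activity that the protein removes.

Divide each inhibitor rate by an inhibitor-free rate obtained with the same heparin concentration and incubation time. The reason follows from what produces a reading.

The enzyme decays unaided. Assuming first-order loss, its activity is A₀exp(−kt), where k = ln(2)/half-life. An inhibitor leaves a further fraction f, giving A₀f exp(−kt).

Heparin, however, can raise k to a larger value, kH. Dividing a sample containing heparin and inhibitor by untreated enzyme therefore gives

f × exp[−(kH − k)t].

For planning, take half-lives near 25 minutes without heparin and 15 with 1 U/ml. The exponential is then about 0.6 at 30 minutes. Even when heparin blocks ANGPTL3 completely, so that f = 1, you would report about 40% inhibition. Normalizing to time zero cancels only A₀.

Dividing instead by the heparin-only control, A₀exp(−kH × t), leaves exactly f, and inhibition is 1 − f. Hence four conditions are needed: neither addition, each separately, and both. Support for these half-lives is narrow, so estimate your own from the slopes of ln(activity) against time.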